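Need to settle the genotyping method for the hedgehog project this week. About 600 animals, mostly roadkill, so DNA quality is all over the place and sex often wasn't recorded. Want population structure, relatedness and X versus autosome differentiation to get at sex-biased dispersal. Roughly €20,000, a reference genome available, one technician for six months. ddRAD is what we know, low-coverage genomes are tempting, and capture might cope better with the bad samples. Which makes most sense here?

I'd choose low-coverage genomes at about 1x, provided you can make libraries cheaply. They tolerate fragmented DNA, sex each animal from X depth, and give plenty of X-linked sites. With ddRAD, dropout would track degradation and could look like population structure.

The budget is tight. For a genome of roughly 2.5 Gb, 600 animals need 1.5 Tb mapped, or about 2.5 Tb raw. As planning figures, allow €9,000 for sequencing, €6,000 for reduced-volume libraries and €2,500 for extraction and QC, leaving €2,500 for a pilot and repeats. Get quotes this week, and if they come in high, take the best 400 to 450 animals with good geographic spread.

- Extract from ear where possible, as it usually keeps better than internal organs. Use unique dual indexes and randomise locations across plates.
- Pilot 48 samples spanning the quality range, measuring hedgehog DNA content and duplication. For the main set, sequence shallowly first, then drop failures and rebalance the pools.
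- Work from genotype likelihoods, using ANGSD, PCAngsd and NgsRelate. Expect to identify first-degree relatives, with less certainty for more distant ones.
- Pool normalised depth by sex and keep X windows where females have about twice the male depth. This screens out the pseudoautosomal region and, if the reference is male, possible misplaced Y sequence. Treat males as haploid on the X. The X has a smaller effective population size, so higher differentiation alone doesn't show male-biased dispersal. Compare it with that baseline, and check how relatedness declines with distance in each sex. The mitochondrial genomes come free and add a maternal comparison.

Capture becomes the better choice if the pilot shows that many samples are mostly microbial, or if confident second-degree relationships are essential. A few thousand autosomal SNPs and several hundred on the X would do, but baits come on top of library costs, so you would probably type fewer animals. I'd only fall back on ddRAD if most extracts prove intact and you can afford to lose the rest.

Allow one month for the pilot and three for production, which leaves your technician two for repeats.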